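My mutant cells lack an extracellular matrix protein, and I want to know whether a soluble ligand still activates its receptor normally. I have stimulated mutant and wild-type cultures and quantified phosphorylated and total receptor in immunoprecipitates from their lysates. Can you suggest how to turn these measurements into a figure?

Plan three panels, one requiring new dishes. Your mutation could change how much receptor ligand can reach despite equal totals, so phospho/total alone may conceal altered activation.

First, plot phospho/total minus vehicle (R). Second, plot surface receptor over a stable surface control (S), measured by impermeable biotin labeling and streptavidin capture from unstimulated cultures grown alongside a repeat stimulation. Third, plot R × T/S, where T is total receptor in the input. Use values relative to wild type, calculating each replicate separately. Label that panel as an index of phosphorylation per surface receptor.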